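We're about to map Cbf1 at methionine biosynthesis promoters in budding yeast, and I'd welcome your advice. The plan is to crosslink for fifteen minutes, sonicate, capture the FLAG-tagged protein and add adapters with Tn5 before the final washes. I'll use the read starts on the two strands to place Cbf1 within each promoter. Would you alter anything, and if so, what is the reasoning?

Replace the Tn5 step with adapter ligation. In sonicated yeast ChIP, tagmentation leaves many 5′ ends on the wrong side of the protein, eroding the forward-left, reverse-right pattern you need. That is known mainly from Ume6, with Abf1 and Reb1 looking alike, so treat it as likely for Cbf1.

Shear to 100–500 bp, immunoprecipitate and ligate. Examine each strand at strong, isolated motifs across 200 bp and 2 kb, the latter to reveal shoulders. Then slide the strands inward by half their peak-to-peak distance and call summits.

The cause is less certain than the effect. Tn5 may cut one molecule several times and hold the pieces together, letting pieces without the crosslink survive your washes. Alternatively, crosslinks to neighboring proteins may retain those pieces. Neither account is proven, and counting wrong-side ends in the two kinds of library would not distinguish them. Your choice is the same under either, since ligation introduces no fresh cuts. Ligate for this experiment, and use ChIP-exo 5.0 if you need positions to within a few bases.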